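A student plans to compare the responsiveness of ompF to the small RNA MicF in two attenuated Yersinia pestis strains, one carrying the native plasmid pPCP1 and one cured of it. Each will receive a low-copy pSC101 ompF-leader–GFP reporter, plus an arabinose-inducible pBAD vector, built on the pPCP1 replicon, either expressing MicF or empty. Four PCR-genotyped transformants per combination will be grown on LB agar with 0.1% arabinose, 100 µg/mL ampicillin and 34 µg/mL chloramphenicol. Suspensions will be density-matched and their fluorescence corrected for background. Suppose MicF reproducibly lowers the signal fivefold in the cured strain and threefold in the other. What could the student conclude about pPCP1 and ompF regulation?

My first question is whether both strains receive the same dose of MicF. The pSC101 reporter replicates independently, but the pBAD vector uses the pPCP1 replicon, so it is incompatible with native pPCP1. The two share copy-number control. In the cured strain the vector gets the whole allowance, whereas in the other it has to share.

Could that turn fivefold repression into threefold? If repression rises roughly linearly with MicF, as one plus a dose term, halving the dose does exactly that. Sharing a replicon could easily have an effect this large, and the empty vector cannot correct for it because it makes no MicF.

I also notice that antibiotic selection retains the vector while nothing retains pPCP1, so the supposedly positive cultures may be partly cured. A positive PCR would not reassure me, since a minority of carriers would still give a band.

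I would conclude that MicF represses the reporter in both backgrounds and does not need pPCP1 to do so. The difference cannot be credited to pPCP1 regulating ompF, and unequal vector dosage is the likelier explanation. The student should move MicF to a replicon compatible with both plasmids, such as p15A, then check MicF levels and plasmid copy numbers in the assayed cells.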